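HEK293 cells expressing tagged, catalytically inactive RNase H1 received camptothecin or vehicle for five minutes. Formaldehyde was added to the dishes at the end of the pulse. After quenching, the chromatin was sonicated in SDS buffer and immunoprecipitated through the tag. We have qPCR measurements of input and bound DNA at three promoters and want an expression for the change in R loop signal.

In unfixed DRIP samples, SDS turns trapped topoisomerase I into nicks that apparently release hybrids, so a drug-free resealing period precedes lysis. These cells, however, were crosslinked first. RNase H1 occupancy was recorded before detergent arrived, and the ordinary calculation applies without recovery.

Assuming doubling in each cycle, starting DNA is proportional to 2^(−Ct). If the input contains a fraction f of the chromatin used for immunoprecipitation, then:

Percent input = 100 × f × 2^(Ct input − Ct bound).

Divide the treated value by the vehicle value at each promoter.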